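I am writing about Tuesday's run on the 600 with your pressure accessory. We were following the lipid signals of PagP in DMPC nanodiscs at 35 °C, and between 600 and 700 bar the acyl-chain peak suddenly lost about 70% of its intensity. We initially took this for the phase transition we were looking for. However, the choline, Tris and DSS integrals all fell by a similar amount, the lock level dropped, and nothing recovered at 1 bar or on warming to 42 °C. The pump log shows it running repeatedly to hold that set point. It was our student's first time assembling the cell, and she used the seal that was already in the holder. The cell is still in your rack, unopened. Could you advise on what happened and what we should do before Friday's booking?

The cell most likely leaked at the reused seal. A lipid transition would spare Tris and DSS and reverse on decompression or warming. Losing all the solutes and lock signal together, with the pump repeatedly running, suggests that sample escaped and pressurising fluid replaced it. A worn or badly seated seal is the best bet, though a cracked tube needs excluding. Please don't repressurise the cell as it stands.

We should open it together, with your student, after confirming that it is vented and putting on gloves and eye protection. Photograph the liquid levels and seal position first, then look for a nicked or extruded seal, a scratched seat and cracks in the tube under magnification. Any chipped or cracked tube must be retired. Keep the contents, since some PagP may be recoverable by concentration and gel filtration. Please also tell the 600's manager today, because escaped liquid may have reached the probe.

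Before Friday, clean and dry the parts and reassemble with a new seal at the specified torque, using a fresh one for every assembly from now on. Test with buffer, outside the magnet and behind a shield, with air purged from the line. Step up to your planned maximum, within the cell's rating, and hold for 30 minutes. After initial settling, the pressure should stay steady without pumping. If it falls, test the line with its end plugged to separate a fitting leak from a cell fault, and swap the faulty part or postpone. This also makes a useful supervised practice assembly.

Bring fresh sample on Friday and check the DSS integral and pump activity at each step. Tuesday's points up to 600 bar should be usable wherever DSS was steady.

Plan for the real transition to come at higher pressure. Empty DMPC discs gel near 600 bar at 35 °C, but a small barrel keeps nearby lipids disordered and can add roughly another 600 bar in 10 nm discs. PagP's shift may differ, so scan to about 2 kbar in 100 bar steps if the cell's rating allows. If you are limited to 1 kbar, work near 25 °C instead. Look for a reversible, sigmoidal loss of acyl-chain signal with DSS unchanged, and take 50 bar steps there.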